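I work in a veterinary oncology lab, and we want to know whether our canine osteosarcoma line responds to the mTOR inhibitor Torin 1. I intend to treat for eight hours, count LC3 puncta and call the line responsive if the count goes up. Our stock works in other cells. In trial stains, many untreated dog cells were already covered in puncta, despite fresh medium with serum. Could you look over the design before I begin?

Change the definition of a responder, because yours could label sensitive cells resistant. A crowded baseline may mean high autophagic flux, and an inhibitor that hastens autophagosome clearance more than formation will reduce puncta and LC3-II. The evidence comes from high-dose temsirolimus in one renal line, so the direction in your cells needs testing.

Use your proven stock to find that direction before choosing a cutoff. In at least three independent experiments, treat equally subconfluent cultures with vehicle, Torin 1, 40 µM chloroquine or both drugs, and check viability. Score 200 or more methanol-fixed cells per condition for the percentage exceeding 20 puncta. Blot LC3-II against actin and phospho-S6 against total S6, using antibodies that recognize the dog proteins.

Chloroquine alone should build up LC3, or the run cannot be interpreted. Count a decrease as a response if chloroquine prevents it and Torin 1 alone removes phospho-S6. To learn whether formation also increased, compare LC3-II in the combination with chloroquine alone, since nearly every cell may be punctate in both.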